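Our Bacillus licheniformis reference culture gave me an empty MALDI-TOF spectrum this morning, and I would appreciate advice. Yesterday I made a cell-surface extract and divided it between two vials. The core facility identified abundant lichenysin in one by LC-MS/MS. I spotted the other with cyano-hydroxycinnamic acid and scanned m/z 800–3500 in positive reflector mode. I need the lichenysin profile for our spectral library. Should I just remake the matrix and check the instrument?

Yes, treat this as a measurement problem. A missing lipopeptide can be real when production has merely been assumed from a strain's name or genes, since some Bacillus reference strains have the cluster but yield no detectable product. Your facility found lichenysin in the other half of this very extract, so that explanation is excluded. You have no need for new strains or growth conditions.

Prepare fresh matrix, clean the target and spot a peptide calibration mixture. If that also fails, check the acquisition method, laser energy and detector settings. Once the calibrant looks right, mix your extract well and respot it neat and at tenfold dilution, making sure that the spots crystallise. If they remain silent, mix some calibrant into the sample. Loss of its signal points to ion suppression, which desalting may cure.

When the peaks appear, compare them with the facility's masses, allowing 22 Da for sodium adducts and 38 Da for potassium adducts above the protonated ions. Exclude medium peaks and save the spectrum with its culture conditions.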